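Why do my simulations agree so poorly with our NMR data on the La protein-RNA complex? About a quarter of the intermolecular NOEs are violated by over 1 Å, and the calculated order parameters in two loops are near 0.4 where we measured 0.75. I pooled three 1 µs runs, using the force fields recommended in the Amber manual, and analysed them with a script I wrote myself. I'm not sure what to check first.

Check the script first, since analysis choices can produce both discrepancies and are cheap to test. Run one trajectory through cpptraj and compare a few NOEs and order parameters with yours, then work down this list.

1. The order parameters may be averaged over too long a time. Relaxation reports on motion faster than tumbling, whereas pooling includes slow transitions and differences between runs. Fit each domain separately, or use iRED, and average over windows of one to five tumbling times. If the loops rise towards 0.75, that explains them.

2. The NOE averaging may be wrong. Average r^-6 and then take the minus one-sixth power, because mean distances exaggerate violations. Treat methyls and ambiguous protons as the restraint list does.

3. Imaging or atom mapping may be off. Autoimage the complex, and check residue numbering and ribose proton names. Your NMR models, if available, should show almost no violations.

4. One run may have drifted. Analyse each separately and plot violations against time. Early losses suggest checking protonation, salt and equilibration.

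5. The force field or water model may be losing real contacts. Suspect this if the same violations survive in every run, especially beside those loops. Following the manual, you probably used OPC water, which can gradually disrupt a protein-RNA interface in microsecond runs, though how often is unclear. If violations build with time, rerun from the starting structure with ff14SB/OL3 in SPC/E and matching ions, and see whether the NMR agreement improves. Changing only the protein force field is unlikely to fix that problem.

For the last two, you can also equilibrate with NOE restraints for about 100 ns, then release them gradually. If the contacts still go in both water models, keep time-averaged restraints and reserve some NOEs and the order parameters for validation.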